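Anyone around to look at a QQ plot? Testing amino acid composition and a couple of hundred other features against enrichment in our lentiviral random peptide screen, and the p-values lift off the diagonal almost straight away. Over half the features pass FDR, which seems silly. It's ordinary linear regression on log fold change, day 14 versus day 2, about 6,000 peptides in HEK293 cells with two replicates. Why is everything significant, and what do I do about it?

Most likely, a few real effects are showing up through many correlated features. With 6,000 peptides, a modest hydrophobicity or charge effect makes everything related to it significant, so the diagonal is the wrong expectation.

1. Cluster the features, then refit with length, hydrophobicity, charge and GC content as covariates. If most hits vanish, report those few axes with effect sizes and held-out R squared.
2. Check for count bias by plotting fold change against mean abundance. Filter poorly represented peptides and use limma-voom to get precision weights.
3. Check for non-independence. Mutation or library construction can create families of near-identical peptides, and one large family with unusual fitness can make all its features significant. Cluster by edit distance and, if you find families, refit with one row for each, using its most precisely measured member.

Shuffling fold changes across peptides should restore the diagonal, though that only checks the test's calibration and will not reveal families. Also regress the log ratio between your day 2 replicates on the features, as hits there suggest technical bias.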